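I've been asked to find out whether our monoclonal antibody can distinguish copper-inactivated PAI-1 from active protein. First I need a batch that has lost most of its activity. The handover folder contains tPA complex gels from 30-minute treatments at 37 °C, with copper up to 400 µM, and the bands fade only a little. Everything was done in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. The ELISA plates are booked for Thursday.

That 250 mM ammonium sulfate stayed in during treatment, and it shields PAI-1 from copper. I could end up comparing two largely active samples. The 30-minute midpoint should fall from above 1000 µM to around 150 µM at 100 mM salt. I'll keep the stock cold as it is, then dilute it 2.5-fold into pH-corrected, ammonium sulfate-free MOPS with copper just before warming. Those figures are approximate, so I'll retitrate in both buffers against incubated copper-free controls. Near-complete loss will need well over 150 µM, and I'll confirm it with tPA before coating any plates.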